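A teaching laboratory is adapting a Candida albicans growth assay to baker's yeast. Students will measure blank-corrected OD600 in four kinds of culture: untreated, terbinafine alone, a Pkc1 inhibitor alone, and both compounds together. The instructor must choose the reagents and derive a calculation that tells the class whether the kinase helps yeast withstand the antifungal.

Growth in a mixture reflects both kinase inhibition and any interference between compounds. Dividing out the inhibitor's own cost gives R = (both/inhibitor alone)/(terbinafine alone/untreated). Sensitization pushes R below one, while interference raises it, so R near one can conceal real dependence.

In C. albicans, cercosporamide can fail this way with terbinafine despite suiting other ergosterol inhibitors, and it reportedly protects hypersensitive mutants. Therefore start with staurosporine, at the highest dose preserving about 90% growth. Recheck compatibility in baker's yeast by looking for rescue at inhibitory terbinafine concentrations. Because staurosporine is unselective, attribution requires genetics.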